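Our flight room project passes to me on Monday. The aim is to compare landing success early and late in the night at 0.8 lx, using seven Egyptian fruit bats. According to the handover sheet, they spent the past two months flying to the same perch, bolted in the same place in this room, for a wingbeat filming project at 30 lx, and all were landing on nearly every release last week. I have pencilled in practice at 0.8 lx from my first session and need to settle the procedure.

Egyptian fruit bats can reach a familiar perch in light that may be too dim for them to learn its position. That causes trouble when newcomers to a room begin in near darkness, probably because they need sight to pick up the layout. Such animals should first be taught with the lights on.

Mine are not newcomers. They have had two months of flying to this very perch at 30 lx, and they were still reliable last week. There is no new location to learn, so an extra teaching stage would only use up room time. I will start at 0.8 lx as pencilled in.

1. I will mark the perch position and leave the furnishings as they are. Even a shift of a hand's length can cost many landings in dim light.
2. I will confirm the illumination with a meter, bait the perch, and place inaccessible food around the room so that smell does not single out the target.
3. I will vary the release point and give three minutes of rest after landings. Practice will cover both times of night, so that neither is novel at testing.
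4. I will score a landing as a success even if it takes several passes, with direct landings in their own column. Some extra circling and a success rate around four in five would be ordinary.
5. Each bat will enter testing once it reaches 80% on two consecutive days at 0.8 lx. Its own scores will decide how long that takes.
6. I will then test every bat both early and late, balancing the order and keeping the time since feeding comparable, and compare success within animals.

My report will describe these as flights to a well-known perch, with some vision possibly available. That suits a question about time of night, so Monday's booking stands.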